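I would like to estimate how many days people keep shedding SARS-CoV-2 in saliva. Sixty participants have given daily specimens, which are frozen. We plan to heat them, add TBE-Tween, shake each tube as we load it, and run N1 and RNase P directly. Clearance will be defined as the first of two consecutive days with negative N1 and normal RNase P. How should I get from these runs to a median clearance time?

Your estimate depends first on whether the negatives are real. Shaking at loading can carry inhibitory particulates into the wells and push weak positives beyond the cutoff, which would make clearance look early.

Mix once, after heating, cooling and adding buffer. Give the tubes at least five undisturbed minutes upright, then pipette only supernatant. This has not helped consistently across laboratories, so first spike a few dozen separate negative salivas with inactivated virus before heating. Compare detection and Ct between shaken and settled replicates.

Your clearance rule also needs changing, because some settled specimens lose N1 while RNase P stays normal. For each negative that would define clearance, process a second aliquot spiked at about a million genome copies per mL. If that fails, treat the day as unresolved and extract RNA. Also extract negatives that fall between positive days.

Then estimate the median from a Kaplan–Meier curve, censoring participants who have not cleared at their last specimen. Report it as time to loss of detectable salivary RNA.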